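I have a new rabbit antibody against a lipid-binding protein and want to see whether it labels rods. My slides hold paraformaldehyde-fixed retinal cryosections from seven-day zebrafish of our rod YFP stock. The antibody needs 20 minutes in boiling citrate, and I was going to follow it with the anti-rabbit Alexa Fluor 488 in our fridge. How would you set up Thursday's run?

Use an anti-rabbit 647 secondary instead. Boiling may wipe out GFP, yet rod YFP can come through both that and borohydride bleaching, giving convincing green rods with no target present.

Include a slide from the same stock without primary, and trust only far-red labelling that this slide lacks. Any remaining YFP will conveniently mark your rods.

Not every lab sees YFP persist, so boil unstained transgenic and non-transgenic sibling sections alongside. If they are indistinguishable at your intended green exposure, your 488 secondary is fine next time.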